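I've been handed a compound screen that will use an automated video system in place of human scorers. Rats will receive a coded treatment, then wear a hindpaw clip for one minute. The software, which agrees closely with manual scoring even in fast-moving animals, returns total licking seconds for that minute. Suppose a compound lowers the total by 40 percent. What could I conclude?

People will ask whether the software misses licks, but its agreement with manual scoring answers that.

An accurate detector of one activity is still blind to whatever fills the remaining time. A quiet animal and an animal too agitated to perform that activity can produce the same output.

Here, every second spent shaking the paw would be logged just like a second of rest. Shaking probably displaces licking in strongly responding mice, and I should suspect it in rats until I've looked. A compound that intensifies pain might then rank among our hits. From the 40 percent alone, I could conclude only that the rats licked less.

To say more, I need shaking seconds as a main outcome, scored by hand if necessary. I'll add a baseline after dosing and leave the camera running for about five minutes after unclipping, since sensitized mice keep licking then while controls soon stop. Individual timelines should reveal any trade between the behaviors in rats. A hit must reduce responding with movement preserved and no substitute behavior. Anything that increases shaking and prolongs later licking gets flagged as heightening pain.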